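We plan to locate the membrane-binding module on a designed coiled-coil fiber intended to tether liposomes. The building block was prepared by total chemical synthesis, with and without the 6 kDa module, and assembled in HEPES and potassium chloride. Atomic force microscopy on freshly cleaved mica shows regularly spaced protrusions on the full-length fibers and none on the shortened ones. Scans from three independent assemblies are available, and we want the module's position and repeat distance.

Most people would begin by comparing the two fibers and assigning the lost protrusions to the omitted module, and that is the right approach here. It becomes ambiguous when a membrane-binding protein is isolated from cells, since host lipid may travel with the module and vanish along with it. Our chains were built chemically and assembled in buffer and salt. They have had no source of lipid, so extraction and detergent stripping would add nothing.

We will flatten all scans in the same way, trace each fiber and extract a height profile along its axis. The repeat distance will come from the autocorrelation of those profiles, and protrusion height will be measured relative to the neighboring backbone. We will compare trace and retrace images to exclude scanning artifacts and treat widths as upper limits because of tip broadening.

Each independent assembly will count as one replicate. If the protrusions consistently depend on the module and their spacing fits the designed packing, we will report them as its position.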